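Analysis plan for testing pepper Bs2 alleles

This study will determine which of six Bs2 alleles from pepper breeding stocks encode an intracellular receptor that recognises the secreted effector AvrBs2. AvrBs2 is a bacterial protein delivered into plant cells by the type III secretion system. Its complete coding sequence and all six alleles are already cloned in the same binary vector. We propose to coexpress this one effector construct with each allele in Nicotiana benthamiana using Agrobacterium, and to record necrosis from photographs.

The full-length effector will be used for every comparison. We considered whether additional start positions were needed, as they are for fungal effectors with an uncertain signal peptide boundary. In those proteins, a predicted cut can remove residues required for recognition, while an uncut signal peptide can also prevent a response. Type III effectors are delivered without a cleavable signal peptide. There is therefore no such boundary to estimate, and the existing construct is sufficient.

Each allele will be infiltrated with AvrBs2 and, separately, with empty vector. Every leaf will also carry AvrBs2 alone and AvrBs2 with a reference functional Bs2. Bacterial densities will be matched, positions randomised, and the experiment repeated on three independent occasions.

Photographs will be scored blind to treatment. Leaves on which the reference pair fails will be excluded and counted. An allele will be classed as responsive if it reproducibly gives necrosis with the effector and none with empty vector. Alleles that cause necrosis alone will be reported as autoactive, and unresponsive alleles will be checked for expression before interpretation.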